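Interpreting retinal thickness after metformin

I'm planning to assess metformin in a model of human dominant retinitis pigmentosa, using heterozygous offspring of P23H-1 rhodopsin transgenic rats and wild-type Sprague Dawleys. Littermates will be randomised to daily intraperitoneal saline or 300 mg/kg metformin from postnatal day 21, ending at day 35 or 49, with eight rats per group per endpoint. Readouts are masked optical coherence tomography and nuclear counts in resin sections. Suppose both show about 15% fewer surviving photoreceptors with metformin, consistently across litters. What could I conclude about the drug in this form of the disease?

You could conclude that metformin, at this dose and age, accelerates photoreceptor loss in P23H-1 rats, which counts against it as a treatment for P23H retinitis pigmentosa.

Randomised littermates and saline injections control for background and handling. The nuclear counts show that the thinner layer on tomography reflects missing cells, and consistency across litters makes a chance result unlikely.

These rats carry extra rhodopsin gene copies, so could the harm be an overexpression artefact? Both arms share the transgene, so it cannot create the difference by itself. Metformin would have to be harmful only when opsin is in excess. Yet P23H rhodopsin also misfolds and kills rods at the gene dosage patients have, so the drug is acting on rods with the same basic defect. Dosage could well alter the pace of degeneration and the size of the effect, but gives little reason to expect harm to become benefit.

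Report about 15% fewer surviving photoreceptors in this model, with a confidence interval at each endpoint, as evidence that treatment worsened the degeneration.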